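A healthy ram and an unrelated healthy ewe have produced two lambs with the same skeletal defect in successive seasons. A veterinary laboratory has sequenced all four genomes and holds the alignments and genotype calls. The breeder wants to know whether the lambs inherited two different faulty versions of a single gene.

**Which animals should define the candidate list?**
The lambs should. Keep every gene, familiar or not, where they share two or more rare heterozygous coding or splice-region variants.

**When should the parents' genotypes be used?**
Use them afterward, to phase and rank pairs. Making a call in each parent compulsory loses the causal gene if either allele goes undetected.

**What if both lambs have a variant reported in neither parent?**
Keep it and examine the parents' alignments. Carriers can be miscalled as reference, particularly near repeats. Reads resembling the lambs' support inheritance, and sparse coverage leaves the question open.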